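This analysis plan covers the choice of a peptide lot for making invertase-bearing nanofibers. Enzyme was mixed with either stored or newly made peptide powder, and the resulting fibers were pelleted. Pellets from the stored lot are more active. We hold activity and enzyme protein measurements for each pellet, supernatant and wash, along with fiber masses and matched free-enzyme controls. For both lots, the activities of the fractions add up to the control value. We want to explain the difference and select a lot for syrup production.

Analyze the difference as one of capture efficiency, and keep the existing one-pot preparation. An advantage for stored powder can signal inhibition by unassembled peptide, because powder that has partly assembled on the shelf exposes the enzyme to less monomer. That situation calls for growing and washing the fibers before enzyme is added. However, it involves a loss of total activity, and here the fractions account for all of it with either lot. The invertase missing from the weaker pellets is still working in the liquid.

1. Convert every rate to total activity using the fraction's volume and dilution. This prevents differences in resuspension volume from appearing as differences between lots.

2. Calculate recovery as total pellet activity divided by the activity of the matched free-enzyme control. Express the supernatant and washes on the same scale, and report them together.

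3. Calculate the fraction of enzyme protein retained in each pellet and plot recovery against it. Points near the line of equality indicate that the amount retained explains the activity.

4. Calculate active loading as pellet activity divided by the product of free-enzyme specific activity and fiber mass. The result is milligrams of active enzyme equivalent per milligram of fiber.

5. Compare fiber mass and active loading between lots. Less fiber at similar loading points to a lower yield of sedimentable material. Similar mass at lower loading points to poorer binding or entrapment.

6. Report differences with confidence intervals, treating independent preparations as the replicates and averaging repeated assays within each. With only one lot of each age, do not attribute the difference to storage itself.

7. Select the lot that retains the most activity after washing per milligram of powder used. Confirm the choice with a new preparation at production scale.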